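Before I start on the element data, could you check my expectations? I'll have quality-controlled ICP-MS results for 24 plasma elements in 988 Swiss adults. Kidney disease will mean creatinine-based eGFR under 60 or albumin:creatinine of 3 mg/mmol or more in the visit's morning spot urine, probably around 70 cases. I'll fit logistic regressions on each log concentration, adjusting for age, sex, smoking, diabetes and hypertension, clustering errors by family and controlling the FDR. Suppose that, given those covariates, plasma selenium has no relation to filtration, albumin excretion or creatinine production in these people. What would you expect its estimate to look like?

The first thing I notice is that albuminuria comes from one spot urine. Albumin excretion varies from day to day with exercise, minor illness and blood pressure, so some people just over 3 mg/mmol would fall below it on a repeat, and some true cases will be missed. With only about 70 cases, that could be a fair share of them.

Could it manufacture a selenium association, though? For that, the chance of being mislabelled would have to depend on selenium after adjustment. Your outcome is built from serum creatinine, urinary albumin and urinary creatinine, and you've supposed that selenium is unrelated to the filtration, albumin excretion and creatinine production behind them. So people who cross the threshold by chance should have the same selenium distribution as comparable people who don't. That sort of error tends to weaken a real association, but here there is none to weaken, and it won't create one.

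So I'd expect a coefficient near zero, meaning an odds ratio near 1. As for how near, with 70 cases and 918 non-cases, the standard error per standard deviation of log selenium is roughly the square root of 1/70 plus 1/918, or about 0.12. Covariate adjustment and family clustering may raise that a little. An estimate landing exactly on 1 would have a 95% interval of roughly 0.8 to 1.3, and point estimates such as 0.9 or 1.15 would be entirely ordinary. If you report per unit of natural log concentration, the interval will look much wider, because selenium varies far less than that between most people.

There is still about a one in twenty chance of a nominal p below 0.05, and a smaller chance of surviving FDR correction. Expect an odds ratio close to 1, an interval that spans it, and no selenium discovery.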